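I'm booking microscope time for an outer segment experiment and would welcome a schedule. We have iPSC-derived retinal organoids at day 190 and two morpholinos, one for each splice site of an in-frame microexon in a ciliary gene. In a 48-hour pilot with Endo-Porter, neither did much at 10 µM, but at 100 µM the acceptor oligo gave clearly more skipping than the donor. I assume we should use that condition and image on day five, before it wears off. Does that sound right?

A pilot looks like yours when it catches a slow process at its beginning. After 48 hours in mature retinal tissue, often only high concentrations give obvious skipping, yet the effect of a low one can go on growing for weeks. Your pilot has ranked the oligos, but 100 µM is well into the range where toxicity becomes a concern, which starts near 25 µM. Damaged photoreceptors would confound your measurements.

Book the microscope for week four, and use the acceptor oligo at about 10 µM. For planning, allow for skipping in about one transcript in three by then after a lone dose, and better than one in two with weekly doses.

Before starting, compare lactate dehydrogenase release with that of untreated organoids. Let this decide the working concentration.

On day 0, set up four groups from one batch: acceptor oligo once, acceptor oligo weekly, and a control oligo on each schedule. Redose the weekly groups on days 7, 14 and 21. Write down when you change the medium, as this determines how long a dose stays available.

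On days 7, 14, 21 and 28, take at least three replicates per group for RT-PCR. The percentage skipped is 100 × skipped / (skipped + full-length). Always harvest controls alongside, because natural inclusion changes with age.

On day 28, image the outer segments, since structural changes may not be detectable sooner. Use quantitative PCR to confirm exon loss and check total message. Measure protein too, which can drop even when the reading frame is preserved. You will need a knockdown of all isoforms before blaming the microexon itself.

Keep spare organoids. These estimates have a slim basis and may differ for your exon or line. If day 28 tops your series, the maximum may lie later, and any shortfall should be met first with longer treatment or further doses.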